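How much can a molecule's apparent size tell you about what it is? A floppy protein secreted by yeast may be clipped by proteases and also decorated with sugars. The sugars retard it in a gel, masking the missing length, and the remnant is accepted as complete.

Or take a protein of six subunits on a size-exclusion column. Compact shape or dissociation can delay an assembly, so it may emerge where four subunits belong and seem to confirm a four-subunit crystal structure. The physics differs, but each measurement allows two explanations, and expectation chooses between them.

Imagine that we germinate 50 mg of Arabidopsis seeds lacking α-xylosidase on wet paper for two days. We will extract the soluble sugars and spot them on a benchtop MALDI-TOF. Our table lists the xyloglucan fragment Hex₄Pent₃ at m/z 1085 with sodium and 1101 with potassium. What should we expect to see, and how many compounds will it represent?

The table, like the crystal structure, offers an answer that the measurement will seem to confirm. And as with the clipped protein, two changes can offset each other. Start from the potassium adduct, substitute the lighter sodium, add an oxygen, and you arrive just 0.021 Da from where you began. We know independently that this sugar can be heavily oxidized in such seeds. Expect, then, a plausible peak at 1101 that hides a second compound.

That peak must not automatically be called potassium. We can stay with mass spectrometry, provided we remove the metal: use high-resolution LC-MS/MS in negative mode. Search for 1061.341 and a partner 15.995 Da higher. Break the partner apart, and a cross-ring loss of 136 Da, where an ordinary sugar loses 120, identifies an oxidized reducing-end residue. Report the two compounds separately.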